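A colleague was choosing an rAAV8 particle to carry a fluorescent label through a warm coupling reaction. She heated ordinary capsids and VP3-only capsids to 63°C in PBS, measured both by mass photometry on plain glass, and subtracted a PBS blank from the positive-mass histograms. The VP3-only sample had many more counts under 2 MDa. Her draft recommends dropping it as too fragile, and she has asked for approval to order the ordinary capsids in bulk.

The order should wait, because equally intact samples could give this difference. Broad low-mass counts accompany capsids repeatedly binding to and leaving bare glass. Above roughly 60°C, ordinary rAAV8 sticks, probably through exposed VP1/VP2 N-terminal regions, and this background fades. VP3-only capsids keep unbinding and therefore look more broken. Her blank contains no capsids and misses the effect, while an unheated baseline would fail because heating changes adhesion.

She should replot both variants, heated and untreated, with negative masses retained. Using mirrored capsid windows, she should divide unbinding events by the sum of binding and unbinding events. If the spreads within 2 MDa on either side of zero follow that fraction, an artifact is likely. Subtracting one side from the other is not an established correction.

The purchase should rest on sedimentation velocity at 230 and 260 nm. If nothing runs slower than capsids, the broad counts are background. She should also test genome-sized peaks with nuclease and measure absorbance lost after a low-speed spin, since the apparently cleaner sample may contain large aggregates.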